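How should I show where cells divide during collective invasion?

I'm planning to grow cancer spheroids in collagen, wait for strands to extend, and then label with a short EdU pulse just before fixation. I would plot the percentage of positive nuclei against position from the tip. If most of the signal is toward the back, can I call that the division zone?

An EdU image arises from cells copying DNA, hours before they divide. In MDA-MB-231 strands in collagen, cells drift forward during G2, so leaders divide most often despite labeling weakly. Results vary from lab to lab, so test your strands before naming a zone.

Co-stain for phospho-histone H3, which marks mitosis. Calculate each marker's positive fraction by rank from the tip, using independent preparations and enough cells to catch rare mitoses. If the profiles match, EdU is a reasonable proxy. If mitoses relative to EdU rise tipward, define the zone with phospho-histone H3.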